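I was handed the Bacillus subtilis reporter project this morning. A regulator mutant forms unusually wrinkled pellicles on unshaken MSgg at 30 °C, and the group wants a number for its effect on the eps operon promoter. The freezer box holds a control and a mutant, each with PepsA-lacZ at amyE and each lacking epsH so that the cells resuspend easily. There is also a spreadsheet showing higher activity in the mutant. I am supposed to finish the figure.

My first thought is that epsH drops out because both strains lack it. But that assumes the regulator behaves identically whether or not polysaccharide gets made. Such a deletion can turn a negligible effect into roughly a doubling. The evidence is limited to one Vibrio promoter, so I need to check Bacillus myself.

I will build both reporter strains with epsH intact and grow all four together on unshaken MSgg at 30 °C. I will disperse each whole culture, pellicle included, and take OD600 from the assayed suspension. Stubborn clumps would exaggerate activity per cell, so I will check total protein too.

The figure gets the intact mutant-to-wild-type ratio of debris-corrected Miller units, its confidence interval and the absolute difference. If that ratio sits near one, I will write that there is no substantial effect.

The old pair answers a separate question, which is whether the mutations interact. I will test that with the interaction term of a two-way ANOVA on log activity, and reuse that pair only if the ratios agree tightly.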